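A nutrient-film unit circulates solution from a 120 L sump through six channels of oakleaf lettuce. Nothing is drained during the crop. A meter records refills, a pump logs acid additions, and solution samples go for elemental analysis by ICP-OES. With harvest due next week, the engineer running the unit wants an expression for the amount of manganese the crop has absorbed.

A solution analysis records how much manganese is still dissolved, but says nothing about where the rest went. The expression must therefore allow for destinations besides the crop.

First, define the input, I, as concentration times volume summed over the starting solution, refills and acid. Use analyzed concentrations, since real mixtures depart from recipes.

Second, let S be final concentration times final volume, U be plant uptake, and X be anything found in neither place. Conservation of mass gives:

I = U + S + X

Depletion is then D = I − S = U + X.

Third, consider X. For most nutrients it lies within about a tenth of input, so D approximates U. For manganese it ranges from zero to more than half of D, and it can be large despite chelation, a pH of 5.8 and closed budgets for other elements. Nutrient-film lettuce can show no gap, but why systems differ is untested, so this unit needs its own check. With two unknowns, solution data establish only U ≤ D. No constant multiplier converts one into the other.

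Fourth, obtain U independently. Dry, weigh and analyze young leaves, mature leaves and roots separately, giving:

U = Σ (dry mass in kg × concentration in mg/kg)

Leaf ages are separated because mature leaves can be two to six times as concentrated. Roots are measured because they cannot be presumed to contain whatever the leaves lack.

Finally, test the balance for several elements over successive crops:

Recovery = (U + S) / I

When most elements fall between 0.9 and 1.1 and manganese is low, report X as unaccounted for. A shared deviation points to volumes or drying, while a single value above 1.1 calls for checking the fresh solution for excess. The engineer should quote the tissue-derived U as the amount absorbed.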